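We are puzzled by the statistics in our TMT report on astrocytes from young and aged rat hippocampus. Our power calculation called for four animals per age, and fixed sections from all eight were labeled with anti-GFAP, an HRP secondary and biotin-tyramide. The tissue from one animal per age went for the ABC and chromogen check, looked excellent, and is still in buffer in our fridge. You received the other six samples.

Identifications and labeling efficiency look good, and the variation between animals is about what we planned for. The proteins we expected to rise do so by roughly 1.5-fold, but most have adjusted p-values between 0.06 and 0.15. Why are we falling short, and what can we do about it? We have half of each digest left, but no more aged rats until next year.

You are most likely underpowered because the study needed four animals per age and only three were measured, which widens confidence intervals by about 30%. The missing pair is in your fridge and is probably usable. The biotin label is covalent, and after hot SDS lysis, sections developed with ABC and Deep Space Black give much the same protein profile as unstained ones.

1. Photograph the stained sections, keep them cold, and send them to us with the chromogen name, buffer and storage history.
2. We would test a small portion first, ideally after practicing on spare stained young tissue. Sonicating in 4% SDS, 1% deoxycholate and 50 mM TEAB, then heating for an hour at 99 °C, reverses much of the fixation and probably denatures bound avidin. Recovery is less certain with other chromogens, small inputs or long storage, so we would check protein yield, biotin signal and capture.
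3. If those pass, we would run both animals alongside the six retained half digests in one new TMT set, with matched input. Please keep those digests frozen until then.
4. We would check by PCA and total signal before normalization that the stained samples resemble their age groups, then analyze all eight with a moderated test such as limma, including processing as a blocking factor. Having one stained animal per age keeps staining separable from age, although power will be slightly below plan.

Agree on quality criteria beforehand, and report the later addition. If recovery fails, use moderated statistics on the six, test your previously predicted proteins as a set, and confirm key changes in next year's rats. Rerunning the six digests alone adds no biological replication.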